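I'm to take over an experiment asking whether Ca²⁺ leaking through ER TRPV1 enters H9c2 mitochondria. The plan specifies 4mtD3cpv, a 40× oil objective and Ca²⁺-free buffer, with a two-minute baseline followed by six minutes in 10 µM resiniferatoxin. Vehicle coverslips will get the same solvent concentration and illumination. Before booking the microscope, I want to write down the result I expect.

Bleaching could make the ratio drift, but the identically illuminated vehicle cells will account for that.

I'm less comfortable about the size of the change relative to the scale I'm reading it on. A binding sensor reports a shift in occupancy, and a small nudge far below its midpoint shifts very few molecules.

With SERCA pulling against the leak, matrix Ca²⁺ may only edge above 0.1 µM, while this sensor is half occupied at around 0.6 µM. That mismatch, possibly together with limited dynamic range, probably explains why it doesn't detect this leak in H9c2 cells. So I expect a trace resembling vehicle, which would be written up wrongly as "no transfer". Adding an ATP control would only reassure me falsely, because the sensor does see that larger release.

I'll ask to transfect mito-R-GECO1 instead, 48 hours before the session. With it I expect a modest early brightening, which I'll express relative to each cell's baseline and check against a parallel matrix pH recording. The dose stays at 10 µM, since nanomolar amounts may not be enough for the ER channel. I'll image every 5 seconds and end with 1 µM ionomycin. The six-minute window stays too, because by half an hour I would be looking at a decrease.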